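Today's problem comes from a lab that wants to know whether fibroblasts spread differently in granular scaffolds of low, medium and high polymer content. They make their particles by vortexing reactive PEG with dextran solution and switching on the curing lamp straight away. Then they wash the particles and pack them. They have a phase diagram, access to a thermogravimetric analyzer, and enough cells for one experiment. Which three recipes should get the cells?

Most of you would pick three PEG-rich tie-line endpoints, and you could end up seeding three nearly identical scaffolds. Endpoints describe equilibrium. Vortexing seems to partly homogenize the phases, so after an immediate cure, pellet polymer content follows the PEG concentration of the whole tube. Spread that at least twofold, say 2.2, 3.5 and 5.3 wt%, keeping the dextran-rich phase in excess. Measure the washed pellets, fit a line with an intercept against overall PEG, and read off your recipes. The evidence is narrow, so confirm that the pellets differ before seeding.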